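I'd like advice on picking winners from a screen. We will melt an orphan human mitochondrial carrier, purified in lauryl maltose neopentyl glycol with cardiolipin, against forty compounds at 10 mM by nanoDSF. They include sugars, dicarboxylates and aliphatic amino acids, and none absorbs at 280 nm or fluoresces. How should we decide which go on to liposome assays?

Optical interference is the usual worry, but your compounds neither absorb the excitation light nor emit any. The harder problem is that you will be inferring recognition from stability. A compound can make many different proteins harder to unfold, and on any one of them that looks like selective binding. Ranking by shift could therefore send your amino acids forward and waste the liposome work.

At just 10 mM, glycine and alanine can raise a carrier's melting temperature by about 0.5–1°C nonspecifically, for unknown reasons. That can be about half the shift that some real substrates give, so don't rely on a fixed cutoff. Tight replicates, similar hits and inactive neighbours on the plate won't establish recognition either.

Instead, test every hit at 10 and 50 mM on your target and on the phosphate, ADP/ATP and oxoglutarate carriers, omitting any whose substrate resembles the hit. Match buffer, detergent and lipid, and subtract each protein's own baseline. Advance compounds that shift the target while leaving the others within error.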